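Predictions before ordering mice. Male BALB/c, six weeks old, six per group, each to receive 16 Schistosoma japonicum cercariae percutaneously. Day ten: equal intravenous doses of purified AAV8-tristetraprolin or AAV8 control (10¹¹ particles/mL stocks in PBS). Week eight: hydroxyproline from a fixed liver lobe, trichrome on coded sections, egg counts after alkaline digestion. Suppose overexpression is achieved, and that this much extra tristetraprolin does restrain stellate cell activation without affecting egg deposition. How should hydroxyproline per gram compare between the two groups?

Your timing puts the treatment ahead of the injury. S. japonicum starts laying eggs at around four weeks, by which time AAV8 expression should be established, and week eight allows about a month of egg-driven collagen deposition. Activated stellate cells are a major source of that collagen.

Hydroxyproline per gram works most simply in evenly fibrotic tissue, where one piece represents the organ and the injury is similar between animals. Here collagen is concentrated around eggs, and 16 cercariae will yield varying numbers of worm pairs. However, each pair lays on the order of a thousand or more eggs daily, so a generous piece of the same lobe averages over many granulomas. That leaves scatter which could blur a small effect, but no bias towards either group, and your egg counts will help account for it. Tissue weight could also fall with treatment, but it would have to fall proportionally as much as collagen to cancel the difference. That is unlikely, since collagen generally rises proportionally more than liver mass in this infection.

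The vector could itself alter liver inflammation and hence granulomas. But both groups receive the same capsid at the same dose, and a typical 100–200 µl injection contains only about 1–2 × 10¹⁰ particles, a modest amount of a vector that mouse liver tolerates well. To mislead you, the two purified preparations would need to differ enough to rival the intense response to eggs, which is improbable.

Given your assumptions, expect lower hydroxyproline per gram in the tristetraprolin group, with less trichrome-stained collagen around granulomas and similar egg counts. Values should remain above those of uninfected liver, because the eggs persist and stellate activation is only restrained. The direction is predictable, while the size depends on how strong that restraint is.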